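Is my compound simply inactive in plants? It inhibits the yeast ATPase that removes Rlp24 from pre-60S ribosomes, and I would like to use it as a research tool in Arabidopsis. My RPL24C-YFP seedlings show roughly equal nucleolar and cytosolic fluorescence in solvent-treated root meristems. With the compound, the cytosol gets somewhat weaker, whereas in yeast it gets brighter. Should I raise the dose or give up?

Equal cytosolic and nucleolar brightness in your solvent control is the warning sign. With so much signal already present, bound RPL24C can accumulate while the sum of bound and free protein declines. Genetically blocking release in Arabidopsis also lowers cytosolic RPL24C-YFP, in contrast to yeast and human cells. Your compound may be working, although dimming cannot prove it.

Change the reporter before changing the dose. N-terminally tagged YFP-NOG1-1 normally sits in the nucleolus and should become stranded outside the nucleus when RPL24C stays on the particle. Make sure its cytosol is nearly dark in solvent, photograph both treatments at the same settings, and test for increased background-subtracted mean cytosolic intensity.

The dependence on RPL24C is borrowed from yeast, and there is no established cutoff, so compare against the scatter among solvent-treated roots. Sample several times, because the usual three days applies to induced knockouts.

Finally, a drug could disturb other maturation steps. Run mass spectrometry on gradient-purified cytosolic 60S fractions, normalize to total signal, and look for joint enrichment of RPL24C, NOG1-1 and BUD20.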